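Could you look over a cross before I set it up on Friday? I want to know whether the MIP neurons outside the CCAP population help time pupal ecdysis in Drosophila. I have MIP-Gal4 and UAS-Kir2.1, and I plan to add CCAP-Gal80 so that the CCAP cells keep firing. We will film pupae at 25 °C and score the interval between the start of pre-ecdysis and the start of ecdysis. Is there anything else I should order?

Order Pburs-Gal80 or Burs-Gal80 and use it for your main cross. Pburs has the narrower pattern. The neurons that start ecdysis, in abdominal neuromeres 1–4, express bursicon as well as CCAP and MIP. CCAP-Gal80 leaves MIP-Gal4 partly active there, whereas either bursicon line suppresses it. A matching gene name does not guarantee enough Gal80 for the Gal4 in a cell. Since silencing these neurons delays ecdysis, residual Kir2.1 could hide an acceleration, though that bias is unmeasured.

The ranking rests on qualitative larval staining, so check it in your pupae:

1. Combine each Gal80 with MIP-Gal4 and UAS-mCD8-GFP, and stain for GFP and CCAP at the stage you film.
2. Inspect each segment. Protected cells should be CCAP-positive and GFP-negative, while your targets keep GFP.
3. Expect the CCAP/MIP cells in neuromeres 8–9 to stay silenced, because they lack bursicon. To spare them too, try adding CCAP-Gal80, and validate that untested combination.
4. Score your interval with each Gal80, without Gal80, and in parental controls. Read differences alongside the staining, since either leakage or coverage could explain them.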